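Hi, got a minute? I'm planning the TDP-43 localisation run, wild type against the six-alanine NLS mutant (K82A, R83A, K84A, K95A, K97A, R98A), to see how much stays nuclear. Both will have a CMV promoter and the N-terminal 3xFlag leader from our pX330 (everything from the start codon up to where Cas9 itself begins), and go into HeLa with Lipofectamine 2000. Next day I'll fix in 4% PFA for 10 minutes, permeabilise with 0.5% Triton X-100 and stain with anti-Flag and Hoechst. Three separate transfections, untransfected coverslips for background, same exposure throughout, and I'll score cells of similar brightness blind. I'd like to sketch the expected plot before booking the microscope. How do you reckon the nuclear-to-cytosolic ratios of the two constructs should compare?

Your six substitutions disable both halves of TDP-43's bipartite NLS, so the comparison depends on whether anything else in the construct drives import. The Flag repeats themselves are acidic, only about 3 kDa, and unlikely to import or retain anything. However, in standard pX330 the stretch before Cas9 reads 3xFlag followed by MAPKKKRKVGIHGVPAA. That PKKKRKV is the SV40 NLS, so you would be giving the mutant a strong replacement signal that uses the same importin alpha/beta pathway.

Would it be enough to compensate? Your fusion is about 48 kDa, and TDP-43 leaves the nucleus largely by passive diffusion, slowed by RNA binding and self-association. As rough estimates, that leak takes tens of minutes or longer, whereas an exposed SV40 signal drives import within minutes. Import should win by something like tenfold, and an overnight incubation allows ample time to reach steady state. CMV expression could strain the import machinery in the brightest cells, but with importins at roughly micromolar levels and recycling constantly, it is unlikely to do so at moderate expression. Matching brightness won't remove the extra signal's effect.

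For the constructs as planned, I'd sketch two high, largely overlapping distributions, with nuclear-to-cytosolic ratios of very roughly 5 to 15 and the mutant perhaps slightly lower. That would misleadingly suggest that the native NLS hardly matters. Before booking, check the plasmid sequence and reclone both with only the 3xFlag, ending at DYKDDDDK, plus a neutral linker. Then I'd expect wild type to stay strongly nuclear and the mutant to fall to roughly 1, with clear cytoplasmic staining and a remaining nuclear pool from diffusion and RNA binding. If you have already made the SV40-containing mutant, keep it as a rescue control.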